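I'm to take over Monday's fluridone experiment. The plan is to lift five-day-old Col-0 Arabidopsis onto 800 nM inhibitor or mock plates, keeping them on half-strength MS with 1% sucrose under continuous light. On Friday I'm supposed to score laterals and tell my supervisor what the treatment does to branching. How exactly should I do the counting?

Friday's count depends on something I must do on Monday. By the end of the week, each root will consist of a stretch that predates the drug and a stretch grown on it. In this setup, the first can gain emerged laterals relative to mock while the second has fewer. One tally per seedling could therefore look unchanged, and I'd blame any higher density on stunting. Tallying just the fresh stretch would lose the gain altogether.

So I need a fine pen at the hood. I'll tick the plate at every tip straight after transfer, mocks included. On Friday each seedling gets four entries: upper count, upper length, lower count and lower length. Then I compare upper with mock upper and lower with mock lower, remembering that less growth could account for some of a low count near the tip.

I shouldn't write "more initiation" without clearing roots and counting primordia, because earlier emergence might look the same. I'll tick the plates on Monday and report emerged laterals for each stretch.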